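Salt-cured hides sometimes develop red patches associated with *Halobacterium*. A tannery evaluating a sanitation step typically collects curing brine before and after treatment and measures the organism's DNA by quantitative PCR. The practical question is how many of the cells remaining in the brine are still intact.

Propidium monoazide suppresses dead-cell DNA incompletely in brine, making effective sanitation look poor. Before dye treatment, cells should spend ten minutes in 2 M NaCl, 25 mM KCl, 15% sucrose and 5 mM EDTA. Sucrose supports them while EDTA disperses the S-layer, leaving live-cell amplification undiminished. An amplicon near 580 bp is equally essential. Suppression should exceed ten cycles with both measures, whereas length alone yields approximately six and EDTA alone three. Tannery populations require fresh validation with live and killed controls, since the procedure derives from one strain and rigid-walled species may not respond.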